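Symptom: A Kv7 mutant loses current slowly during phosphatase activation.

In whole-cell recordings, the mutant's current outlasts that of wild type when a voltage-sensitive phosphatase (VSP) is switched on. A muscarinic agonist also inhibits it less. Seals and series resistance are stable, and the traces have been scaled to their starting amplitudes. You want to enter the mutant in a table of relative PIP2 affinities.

First find out whether basal current is low and whether extra PIP2 restores it. This sets the direction of the ranking. A mutant that exchanges PIP2 slowly could resist both forms of depletion while requiring more lipid, so the muscarinic result is not independent confirmation.

1. Transfect mutant and wild type with and without the lipid kinase PIP5K. Use constant channel DNA amounts and subunit ratios.
2. Record at a saturating voltage, such as +40 mV, and divide current by capacitance. Scaled traces conceal a deficit, and activation midpoints can shift equally in both constructs.
3. Compute F = mean density with PIP5K / mean density without it. Larger values suggest lower apparent affinity. Match subunit compositions, since wild type gives roughly 1.5 as a Kv7.2/7.3 heteromer but nearly 3 as a Kv7.2 homomer. Bootstrap differences in F and treat unresolved pairs as ties.
4. Measure surface expression and assess rescue. Normal surface levels with low current that PIP5K restores to wild type support a greater PIP2 requirement. List partial rescues separately, since very weak binding or faulty conduction, coupling or trafficking could explain them. Include a pore mutant as a control.
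5. In separate VSP cells, apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Take decay and recovery half-times, because both curves can be sigmoidal.
6. Read large F with faster decay as lower apparent affinity, and small F with healthy basal current and slower decay as higher. Large F with slower decay and recovery suggests a greater requirement with altered kinetics. Never derive a dissociation constant from these rates.

If you have only depletion data, enter "reduced sensitivity to depletion, affinity unresolved."

The evidence for reversal comes from two substitutions at one calmodulin-binding helix residue in heteromers, and direct PIP2 contacts may behave conventionally. Slow exchange remains a hypothesis, and rescue cannot distinguish binding from gating. Verify important entries with diC8-PIP2 concentration-response curves in excised patches.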